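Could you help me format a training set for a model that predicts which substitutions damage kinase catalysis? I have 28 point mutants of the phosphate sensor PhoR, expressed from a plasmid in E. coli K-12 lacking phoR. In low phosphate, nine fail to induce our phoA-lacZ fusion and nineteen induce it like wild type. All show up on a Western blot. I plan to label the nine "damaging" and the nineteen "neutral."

Hold back the nineteen neutral labels. A kinase can lose much of its activity and still induce a promoter fully, so your model could learn that badly damaging substitutions are harmless. The blot shows only that protein is present, and further lacZ replicates would hit the same ceiling.

Get the labels from autophosphorylation instead.

1. Purify the variants, starting with those nineteen, plus wild type and a control with alanine replacing the phosphoaccepting histidine.
2. Incubate equal amounts with [γ-32P]ATP, sampling while wild-type labeling is still linear. Run SDS-PAGE, then quantify label by autoradiography and protein by Coomassie staining. Do this at least three times.
3. Fit background-subtracted label per protein against time, and divide each slope by the wild-type slope.
4. Pick a cutoff outside the scatter among wild-type preparations. One half is a reasonable, arbitrary start.

Label variants below the cutoff damaging, after checking for aggregation, and those above it neutral for autophosphorylation. Omit unassayed variants and any whose confidence interval spans the cutoff. With lacZ labels alone, your model can claim only to predict reporter induction.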